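Anyone with a dependable warming protocol for mice would assume that the same chamber temperature produces the same body temperature. Move from C57BL/6J to the hyperactive C58/J strain, though, and the animals overshoot, possibly from their extra activity. The setting has to be found again by monitoring the mice themselves.

Microscopists extend similar trust to vessel-tracing programs. One trained on eye and chick membrane photographs can greatly overcount branches in fluorescent skin, perhaps because broad vessels look unfamiliar. Reruns repeat the mistake, while hand counts expose it. Both procedures have their first subjects' characteristics built in.

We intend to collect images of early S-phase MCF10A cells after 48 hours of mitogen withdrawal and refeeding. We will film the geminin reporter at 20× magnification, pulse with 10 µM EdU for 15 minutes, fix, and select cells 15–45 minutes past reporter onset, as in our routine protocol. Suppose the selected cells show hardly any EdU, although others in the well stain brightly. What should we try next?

The selection window is an inherited setting too. It suits cycling cells, as the chamber suits one strain and the software its training images, and it presumes that refed cells keep the same timetable. EdU supplies the equivalent of the thermometer or hand count, and bright neighbours would show that the stain works.

Onset and replication nearly coincide in cycling MCF10A, but after starvation detectable synthesis lags by about an hour, possibly through replication stress. The window would therefore catch cells too soon, and adjusting the stain would waste plates. Because the evidence for that hour is limited, measure the offset locally.

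1. Reanalyse all tracked cells, keeping the same onset detector.
2. Bin by time from onset to fixation, seeking over 50 cells per 20–30 minutes.
3. Take the delay as the start of the sustained rise in median EdU above reporter-low G1 cells.
4. Repeat alongside cycling wells, whose delay should be close to zero.
5. Shift the released cells' window by their delay. One hour would move it to 75–105 minutes after onset.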